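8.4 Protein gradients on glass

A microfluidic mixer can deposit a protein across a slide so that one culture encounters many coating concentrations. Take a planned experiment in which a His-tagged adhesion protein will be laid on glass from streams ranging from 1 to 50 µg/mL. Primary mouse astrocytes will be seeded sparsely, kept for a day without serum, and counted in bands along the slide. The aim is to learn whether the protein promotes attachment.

Most people would first plot cell number against position and take a level line to mean inactivity. Every band, however, shares the same glass, and none shows what the cells do without protein.

In sparse, serum-free, one-day chick embryo sensory cultures, non-neuronal attachment is nearly constant over this coating range of the adhesion protein ALCAM. It nevertheless follows density when ALCAM is tethered on a nonstick background. Should astrocytes respond similarly, an active protein would give a level line. Laboratories do not all obtain the same result, so begin by testing your own slides.

Include bare glass and, if one is used, the underlayer alone. Add laminin as a positive control, extend the series well below 1 µg/mL, and count at the usual endpoint. A clear, dose-dependent difference from the protein-free surface justifies keeping the gradient. Empty blanks with attachment only on laminin call for checking the protein's binding and activity.

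When blanks equal or exceed the coated bands and dose has little effect, verify that protein is on the slide. The first remedy to try is then the surface that reveals ALCAM's activity:

1. Use glass carrying 5 nm gold dots in hexagonal arrays, at spacings of 29, 54, 70, 86 and 137 nm. Each batch can be inspected by electron microscopy.
2. Cover the intervening glass with polyethylene glycol (PEG) to prevent background attachment.
3. Couple a thiol-nitrilotriacetic acid linker to the dots and charge it with nickel.
4. Incubate overnight at 4°C with the His-tagged extracellular domain, at 1 µg/mL in phosphate-buffered saline.
5. Give five 15-minute washes and seed the cells.
6. Run PEG-only glass, which must remain empty, and linker-only dots, which reveal any attachment independent of the protein.

Another blocked surface is worth trying where nanopatterns are unavailable, provided its protein-free control remains empty throughout. Judge the protein by comparing counts across densities on the blocked surface.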